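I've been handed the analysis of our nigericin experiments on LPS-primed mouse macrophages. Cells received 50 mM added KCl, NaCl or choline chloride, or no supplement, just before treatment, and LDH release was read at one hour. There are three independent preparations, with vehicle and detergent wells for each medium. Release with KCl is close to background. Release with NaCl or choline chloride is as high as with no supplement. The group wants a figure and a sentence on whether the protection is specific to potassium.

My first question is whether one concentration can answer this. It fails when the comparison salts protect too, as they can in amoebic killing. Several salts may then sit near maximal protection at 50 mM, and it takes full titrations and a comparison of half-inhibitory concentrations to tell them apart.

Here, sodium and choline leave killing intact at the dose where potassium nearly abolishes it. They supply the same extra chloride and about the same osmolarity, so neither change explains the rescue. There is no protection by the controls to obscure anything, and I can use the ordinary single-dose analysis.

1. I'll inspect the vehicle wells for injury from the salts alone, and the detergent wells for any effect of the media on the LDH signal.
2. For each medium, I'll calculate percent lysis as 100 × (nigericin − vehicle)/(detergent − vehicle), using that medium's own reference wells.
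3. I'll average technical replicates within each preparation, since the preparation is the independent unit.
4. I'll compare KCl with each other condition in an analysis of variance, with preparation as a block and adjustment for multiple comparisons. I'll report the differences with confidence intervals.
5. I'll plot all four conditions with every preparation visible. The legend will give the timing, the basal potassium and the fact that 50 mM is the amount added.

Provided those checks hold, my sentence will say that 50 mM added KCl suppressed nigericin-induced lysis, whereas equimolar NaCl and choline chloride did not. That supports potassium-selective protection in these cells and fits nigericin's known exchange of potassium for protons. We haven't measured intracellular potassium, so I'll describe the result as consistent with a requirement for efflux. The existing plates answer the group's question, and I can start on the figure today.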